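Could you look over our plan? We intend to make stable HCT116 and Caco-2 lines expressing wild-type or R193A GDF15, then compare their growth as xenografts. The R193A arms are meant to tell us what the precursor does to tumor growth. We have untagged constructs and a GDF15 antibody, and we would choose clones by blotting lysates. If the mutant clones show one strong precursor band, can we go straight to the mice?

Check the medium of each line first. Lysates of these cells show almost only precursor even with wild type, so your screen would miss secreted mature protein. R193A lowers mature GDF15 and raises precursor in HCT116 medium, though not necessarily completely, while Caco-2 still produces a mature-sized band.

You may wonder why. Cutting at a second convertase motif, residues 209–212, is one possibility, as are residual cutting around the mutation and endogenous GDF15. You needn't settle that to decide how to use the lines.

Add a C-terminal tag to both constructs and express them side by side in each host. Run the conditioned media on one reducing blot and detect the tag, which ignores the cells' own protein. If mutant and wild type both give a mature-sized band, the block is incomplete there. Then try, as a first move, scanning the full precursor, mature domain included, for candidate sites with two arginines separated by two residues.

Commit animals to the precursor question only with a host whose mutant medium shows negligible mature protein.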